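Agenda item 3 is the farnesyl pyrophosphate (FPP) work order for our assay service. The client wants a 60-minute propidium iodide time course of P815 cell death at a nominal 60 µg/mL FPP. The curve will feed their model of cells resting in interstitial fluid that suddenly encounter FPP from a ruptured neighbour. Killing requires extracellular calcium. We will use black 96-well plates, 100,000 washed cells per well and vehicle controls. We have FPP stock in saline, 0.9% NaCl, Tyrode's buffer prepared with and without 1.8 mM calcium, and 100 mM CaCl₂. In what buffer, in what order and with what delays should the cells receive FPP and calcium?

The client's cells are meant to be sitting in interstitial fluid, so they should already have calcium around them when FPP arrives. Plain saline would remove calcium, but also glucose, potassium and buffering. Calcium-free Tyrode's is gentler, yet depriving cells and then restoring calcium can itself alter membrane behaviour and calcium entry. Either would give our curve a history that the model doesn't contain.

Calcium has another role here, because it binds pyrophosphate groups. Our FPP is roughly 0.15 mM against 1.8 mM calcium, so binding cannot remove enough calcium to prevent killing. It could, however, aggregate or precipitate some FPP. If we made a working dilution in complete Tyrode's and let it stand, we would risk losing activity before the cells saw it. Spiking wells with 100 mM CaCl₂ would create local concentrations that favour the same problem.

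We might get stronger killing by giving FPP a head start without calcium, but FPP from a ruptured neighbour meets cells and extracellular calcium together. Any loss of availability after that moment belongs to the event being modelled, and the client has specified a nominal dose. We therefore only need to keep FPP away from calcium until dosing.

The saline vehicle dilutes the buffer slightly, but a 5 percent addition leaves about 1.7 mM calcium, and the controls match it. Propidium iodide can go in beforehand, since intact cells exclude it, giving us a baseline for washing damage.

We'll wash and plate the cells in Tyrode's with 1.8 mM calcium, add propidium iodide, rest them for 15 minutes at 37°C and read a baseline. Then we'll add FPP last, directly from saline, to 60 µg/mL (saline alone for controls), mix and immediately read for 60 minutes, adding no further CaCl₂. Avoid prediluting FPP in calcium buffer, which risks precipitation. We can be confident this sequence matches the client's scenario.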